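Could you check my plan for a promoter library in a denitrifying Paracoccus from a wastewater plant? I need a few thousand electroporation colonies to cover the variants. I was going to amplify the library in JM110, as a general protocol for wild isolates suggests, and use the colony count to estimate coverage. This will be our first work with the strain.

Test the source host before committing your library to JM110, which lacks Dam and Dcm. Such hosts can make matters worse: in Methylotuvimicrobium alcaliphilum, they can abolish the colonies obtained with TOP10F DNA, an effect that appears to reflect the lost methylation. Your Paracoccus may go either way. Prepare one representative plasmid in both TOP10F and JM110, and electroporate 1 µg of each into matched aliquots. Run three replicates with a DNA-free control, plating all the cells. Amplify the library in whichever strain reliably yields more transformants.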